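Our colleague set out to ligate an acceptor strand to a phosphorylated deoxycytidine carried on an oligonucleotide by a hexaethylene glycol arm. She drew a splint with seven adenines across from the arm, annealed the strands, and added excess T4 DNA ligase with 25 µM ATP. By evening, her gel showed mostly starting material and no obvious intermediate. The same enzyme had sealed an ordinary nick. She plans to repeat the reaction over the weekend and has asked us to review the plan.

A longer incubation is unlikely to rescue this splint. The enzyme works, ATP is suitably low, and the substrate is stalling before adenylation, all of which points to the spacer.

Bases opposite the arm must fit its reach or loop out. Adenines tend to stay stacked, so seven probably hold the junction too far away. She can estimate their span in ångströms as √[(3.3m)² + (20 sin(17.3° × m))²], with m equal to the base count plus one. That gives about 30 Å. The arm's typical span is 0.79 × 24.5 Å, or about 19 Å, which matches two bases.

She should reorder with two thymidines and expect most of the substrate to ligate within about six hours at 20°C. Thymidines tolerate some extra length, although even they do poorly by about eight. Removing the spacer altogether also works badly.

The explanation rests on yields and geometry rather than structures, so she should run a time course with both splints. A mismatched splint, which should usually give roughly a hundredth as much product, will check specificity.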